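Something that becomes limiting only under stress will seem unimportant if you test it without the stress.

Neurons in culture survive about equally well across a wide range of glucose concentrations. With the competing sugar 2-deoxyglucose present at a fixed ratio, however, the lower concentrations bring more death, possibly because fuel use drops below a minimum. Testing glucose alone conceals its importance.

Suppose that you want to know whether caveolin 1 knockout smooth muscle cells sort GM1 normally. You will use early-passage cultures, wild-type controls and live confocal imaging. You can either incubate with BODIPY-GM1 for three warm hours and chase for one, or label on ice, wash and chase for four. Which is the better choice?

Match the parts:

- The glucose supply corresponds to caveolar capacity.
- The inhibitor corresponds to a continuing influx of lipid.
- Survival without inhibitor corresponds to normal-looking sorting of a small dose.

The pattern is shared, but the mechanisms differ. Both schedules last four hours, yet a long chase adds no lipid. The cold pulse may therefore understate the need for caveolae, whose slow route probably carries little of the early uptake.

Choose continuous loading. In fibroblasts without caveolae, 15 minutes of uptake looks normal, while prolonged excess can send the lipid to lysosomes. Findings are mixed among laboratories, so treat this as a possibility to test in muscle. Start with 5 µM albumin-complexed probe for 3 hours at 37 °C, chase for 1 hour and quantify overlap with LysoTracker. Add a 15-minute control, in which the genotypes should coincide. Since load and time haven't been disentangled, adjust each separately to find whether, and where, your cells diverge.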